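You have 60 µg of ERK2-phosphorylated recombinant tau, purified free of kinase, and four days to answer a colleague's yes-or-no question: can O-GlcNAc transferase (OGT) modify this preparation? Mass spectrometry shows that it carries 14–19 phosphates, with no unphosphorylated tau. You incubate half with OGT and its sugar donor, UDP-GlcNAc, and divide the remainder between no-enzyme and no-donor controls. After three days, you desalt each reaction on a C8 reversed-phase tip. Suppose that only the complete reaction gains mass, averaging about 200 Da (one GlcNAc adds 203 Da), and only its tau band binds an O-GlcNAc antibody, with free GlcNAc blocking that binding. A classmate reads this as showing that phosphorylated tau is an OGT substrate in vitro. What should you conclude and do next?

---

The mass gain corresponds to about one GlcNAc per tau molecule on average. Assuming full-length tau of roughly 47 kDa, that is a 0.4% change, readily measurable by intact mass spectrometry. The 14–19 phosphates spread the starting material over about 400 Da, so selective recovery of heavily phosphorylated forms could in principle move the average. However, all reactions passed through the same kind of tip, and such a bias would not create antibody binding that requires both enzyme and donor.

A small unphosphorylated fraction might be the true substrate, but none was detected. Even an overlooked 5% would need about twenty sugars per molecule to produce the observed average, and would not shift the main population.

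Three days could also allow a contaminating phosphatase to generate a better substrate. Removing fourteen or more phosphates would subtract at least 1,120 Da, requiring six or more sugars to reach the observed net gain. The no-donor reaction, which contains the same enzyme preparation, would also have become conspicuously lighter. Nothing reported suggests this.

Noncovalently bound donor is an equally poor explanation. UDP-GlcNAc weighs about 607 Da, should be removed by reversed-phase desalting, and was also present in the no-enzyme control. OGT can modify itself and so bind the antibody, but that would not increase the mass of tau. Competition by free GlcNAc would be modest evidence alone, yet here it agrees with an independent mass measurement and both omission controls.

The long incubation and modest incorporation leave open whether phosphorylation slows the reaction, and the sites are unknown. The colleague asked about neither, so the remaining day need not be spent on them.

The classmate's reading holds with high confidence. The next step is to report that yes, OGT modifies this ERK2-phosphorylated tau preparation in vitro, adding about one GlcNAc per molecule on average under these conditions. No further experiment is needed.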